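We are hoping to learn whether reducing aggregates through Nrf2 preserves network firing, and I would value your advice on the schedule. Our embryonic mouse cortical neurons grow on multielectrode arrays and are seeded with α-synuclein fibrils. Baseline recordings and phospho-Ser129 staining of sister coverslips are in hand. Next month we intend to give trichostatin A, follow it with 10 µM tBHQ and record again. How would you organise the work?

Choose your activator by its neuronal stress at matched Nrf2 activation before treating any arrays. Your planned tBHQ dose can turn on Nrf2 targets yet leave aggregates in place, and it begins to kill neurons. Poor firing would then say nothing about the value of reducing aggregates. Oxidative stress is the suspected, unproven reason for its failure.

Use spare cultures to test 5, 50 and 250 nM CDDO-TFEA beside 1, 10 and 50 µM tBHQ. At 8 hours, read Srxn1 in astrocytes and Jun in neurons grown without astrocytes. Check neuronal viability at 24–48 hours. Where Srxn1 responses match, take the effective treatment that causes no Jun increase or cell loss. This should favour 250 nM CDDO-TFEA.

On seeded coverslips, give 1 µM trichostatin A for 8 hours and that activator for 24 hours. Look for about half the aggregate staining and less phospho-Ser129, with no benefit in Nrf2 knockouts.

Then move to the arrays, including unseeded and single-drug wells to reveal direct effects on activity. Whether a lower burden preserves firing remains for your recordings to establish.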